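Two soils at the same percentage of water holding capacity might seem equally moist to an earthworm. In fact, a percentage suited to artificial soil can leave natural soil too dry, because fine pores withhold their water.

Similarly, experience with human serum suggests that the transporter ABCA1 drives much of the cholesterol release from stimulated macrophages. With mouse serum its share is small, possibly because its preferred acceptor is scarcer. Both expectations mistake a local figure for a general one.

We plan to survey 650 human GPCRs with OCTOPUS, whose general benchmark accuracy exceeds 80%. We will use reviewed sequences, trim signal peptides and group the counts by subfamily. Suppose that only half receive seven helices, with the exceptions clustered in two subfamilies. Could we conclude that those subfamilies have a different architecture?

That conclusion assumes that an error rate holds outside its source. The cases share this reasoning, though not a mechanism.

| Borrowed figure | Source | Destination |
|---|---|---|
| Suitable moisture | Artificial soil | Natural soil |
| Transporter's share | Human serum | Mouse serum |
| Accuracy | Diverse proteins | One family |

Error alone can leave OCTOPUS with about half correct here. Relatives probably share mistakes, so clustering does not establish new architecture.

Benchmark scores and profiles say little about accuracy within a family. Because labs obtain mixed results, test several predictors on well-characterized members of those two subfamilies. Compare the disputed counts with curated annotation or an experimentally constrained consensus, and pursue only the exceptions that survive inspection.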